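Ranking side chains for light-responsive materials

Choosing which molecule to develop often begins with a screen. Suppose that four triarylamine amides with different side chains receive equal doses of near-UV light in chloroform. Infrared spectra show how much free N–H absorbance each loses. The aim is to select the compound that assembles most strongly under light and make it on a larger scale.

Ranking by signal loss may simply select the most readily oxidised compound. Each radical cation can alter several molecules' spectra, apparently through mixed-valence association, so each loss only caps the added bonding. Such upper bounds cannot rank candidates, and deducting radicals does not help. Instead, compare growth at 3290 and 1655 cm⁻¹ beyond matched dark controls, and confirm the choice by prompt scattering. Give no credit for bands near 3200 and 1566 cm⁻¹, where oxidised species absorb. Because the evidence covers few structures, verify each candidate's bands against its EPR time course.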